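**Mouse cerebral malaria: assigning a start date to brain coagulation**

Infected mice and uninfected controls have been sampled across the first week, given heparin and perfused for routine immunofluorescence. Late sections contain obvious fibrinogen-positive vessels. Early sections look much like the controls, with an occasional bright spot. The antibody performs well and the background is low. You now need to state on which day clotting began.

**Likely problem:** Clean early sections do not exclude clotting. The initial coagula circulate, adhere weakly and disperse. Heparin suppresses their formation and flushing probably removes them, so the apparent start may lag by days. Controls handled identically cannot show what was lost.

**Remedy:** Measure the early days without perfusion, preferably in living mice.

1. Prepare infected and uninfected animals, omitting heparin.
2. At 48 hours and again at 24 hours before the session, administer 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously. For plasma contrast, administer 2% Evans blue intraperitoneally at 4 mL/kg.
3. Anaesthetise the mouse and thin its skull in short, irrigated bursts so that the cortex does not overheat.
4. Obtain two-photon stacks from four to six positions. Include time series lasting 15–45 minutes, because snapshots can miss passing coagula.
5. Keep separate counts of mobile coagula and stationary occlusions. Aggregates appear bright and soluble fibrinogen appears faint. List dark stretches lacking flow as possible unlabelled clots.
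6. Perfuse and stain the imaged brains to see whether sections retain what was visible in life.

**If live imaging is unavailable:** Include an unperfused group on every sampling day. Decapitate deeply anaesthetised mice, promptly remove and halve the brains, and immerse them in cold 4% paraformaldehyde for around 24 hours before cryoprotection. Residual plasma binds fibrinogen antibody, so accept only discrete aggregates with fibrin-specific or platelet staining. Control for post-mortem clotting by setting thresholds on unperfused, uninfected brains with the same fixation delay.

**Interpretation:** Analyse by animal, against controls prepared the same way. An early excess seen only without perfusion suggests washout. State both when coagula first appear and when deposits first resist perfusion. Add earlier sampling if the first day is positive.

**Cautions:** Support is limited and mostly qualitative, and clot turnover or too few animals could also explain weak early staining. Pilot the immersion method first. Live imaging covers only superficial cortex, so retain sections for deeper structures.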